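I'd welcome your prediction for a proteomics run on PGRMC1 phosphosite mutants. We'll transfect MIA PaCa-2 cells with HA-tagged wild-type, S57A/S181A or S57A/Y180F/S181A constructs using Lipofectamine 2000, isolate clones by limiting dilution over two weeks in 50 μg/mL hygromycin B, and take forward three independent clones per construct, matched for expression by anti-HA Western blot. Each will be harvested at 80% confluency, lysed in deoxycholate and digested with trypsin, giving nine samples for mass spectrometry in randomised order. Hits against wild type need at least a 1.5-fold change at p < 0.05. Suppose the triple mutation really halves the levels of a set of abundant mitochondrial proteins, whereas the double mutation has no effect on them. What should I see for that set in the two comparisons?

The straightforward expectation is that the set drops to about half in the triple mutant against wild type, a log2 fold change near −1, and sits near zero in the double mutant comparison.

What could upset this is clonal variation, since each clone has its own integration sites and inherited traits, potentially including mitochondrial content. To erase the real effect or create a false one, though, those quirks would have to shift the average of three independently isolated clones substantially in one direction. That is unlikely. Integration sites differ between clones, all went through the same selection, and you have matched expression and harvest density. Clone differences will mainly appear as scatter within each group, which your test already takes into account.

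The effect should also stand clear of that scatter, as abundant proteins are usually well quantified. Assuming roughly 20% variation between clones, the standard error of the difference is about 0.24 log2 units. A halving then gives a t value of around 4, against the 2.8 needed with three clones per group. A few noisier proteins may miss the cutoff, and an occasional chance hit may appear in the double mutant.

So the expectation holds. Most of the set should be called as roughly twofold decreases in S57A/Y180F/S181A, while the same proteins remain essentially at wild-type levels in S57A/S181A.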